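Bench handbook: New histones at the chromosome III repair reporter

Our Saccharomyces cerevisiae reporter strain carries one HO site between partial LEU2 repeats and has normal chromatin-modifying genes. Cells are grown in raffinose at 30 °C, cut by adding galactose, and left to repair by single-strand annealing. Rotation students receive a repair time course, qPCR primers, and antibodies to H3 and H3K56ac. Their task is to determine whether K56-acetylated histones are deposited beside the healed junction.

Always run a flask containing 25 mM nicotinamide beside the untreated one. Without this inhibitor, sirtuins seem to clear the incoming mark so promptly that H3K56ac per H3 stays nearly level, checkpoint signaling notwithstanding.

1. Add the drug with the galactose and maintain it, so that protection precedes reassembly.
2. Track cutting and repair in each flask, and fix cells at short intervals as product emerges. The mark declines even under treatment.
3. Pull down H3K56ac and H3 from one lysate, so that occupancy is matched.
4. Compute (H3K56ac IP/input)/(H3 IP/input) about 0.6 kb from the cut and at an uncut locus, relative to time zero. Graph each separately to expose global drug effects.
5. Blot for Rad53 phosphorylation to detect any checkpoint change caused by treatment.
6. Read a temporary rise confined to the treated break as support for deposition. Score reassembly by H3 recovery, because a level untreated ratio cannot show failure.

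Fast removal is an inference from limited evidence, so locate the peak with a pilot run.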